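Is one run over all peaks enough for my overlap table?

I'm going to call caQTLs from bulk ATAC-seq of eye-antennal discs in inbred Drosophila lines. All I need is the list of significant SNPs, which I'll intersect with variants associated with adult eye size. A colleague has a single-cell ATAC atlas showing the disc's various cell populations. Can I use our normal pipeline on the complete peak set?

Call the caQTLs across the complete peak set, with false discovery control over all the associations you test. That produces the list your overlap needs.

Your colleague's atlas would become useful if you went on to ask which motifs those variants disrupt. In the eye-antennal disc, a pooled enrichment test misses motifs that turn up when caQTLs and control SNPs are both limited to one population's accessible regions. You would then run both versions, correct over all motifs and region sets, and regard the additions as candidates.

Your project stops at variant positions, though. The motif analysis takes the bulk calls as its input, so splitting it by region cannot add or remove a caQTL. Filtering your list to the atlas's region sets would only throw away valid calls.

So normalize the peak counts, fit genotype against accessibility with your usual covariates, and apply your chosen FDR cutoff. Confirm that both variant lists use the same genome assembly, then intersect the full caQTL list with the eye-size variants.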